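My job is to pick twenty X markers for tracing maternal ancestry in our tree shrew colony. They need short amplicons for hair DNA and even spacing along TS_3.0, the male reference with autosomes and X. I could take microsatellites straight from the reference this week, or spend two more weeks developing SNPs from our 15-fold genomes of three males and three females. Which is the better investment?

The quick route takes a sequence's filing place as proof of how it is inherited. But this reference was made from an animal with one more kind of chromosome than it lists, and the leftover pieces can get incorporated wherever they seem to fit. Any Y filed under X would give me markers that pass from father to son. I'd score daughters as dropouts, blame the hair DNA, and find sons who don't match their mothers.

I'll take the second route, because those genomes let me measure linkage. Having no Y entry doesn't stop an assembly from carrying megabases of Y in its X or autosomes. In TS_3.0, X at about 4.54–6.14 Mb is covered only in males, and even spacing could easily put a marker there.

Before calling SNPs, I'll divide each animal's depth by its autosomal mean and compare sexes window by window, zeros included. Anything with female depth below roughly 30% of male depth goes on a candidate Y list for male-specific PCR. Some true Y won't make that list, so I'll accept markers only where female depth is close to double.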